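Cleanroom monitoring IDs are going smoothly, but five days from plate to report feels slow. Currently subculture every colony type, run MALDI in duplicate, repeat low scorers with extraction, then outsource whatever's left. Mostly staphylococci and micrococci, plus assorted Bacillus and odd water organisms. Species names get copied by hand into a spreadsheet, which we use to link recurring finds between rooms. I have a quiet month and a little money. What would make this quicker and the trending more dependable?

I'd spend the month removing routine subculture and hand transcription. First, trace the timings of twenty recent isolates, in case the biggest delay is really batching or sign-off.

Run MALDI straight from well-separated colonies on the monitoring plate, streaking a backup at the same time. That should save a day or two for most staphylococci and micrococci. Keep the duplicate spots, which cost little time, and make on-target extraction your default: add 1 µl of 70% formic acid, dry, then add matrix, or follow your manufacturer's equivalent. Subculture first only for tiny, mixed or old colonies.

Bacillus often scores badly once it sporulates, so use young growth, ideally 8 to 16 hours old. Water organisms are more often missing from the library. If a good spectrum gives no match, send it for sequencing immediately, since extraction is unlikely to help. Spend some of the money sequencing your recurring unknowns and adding them to an in-house library. A missing species can also score well under a close relative's name. This varies by genus and library, so sequence a few recurring high scorers from thinly covered genera too, and trend those by genus until confirmed.

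For trending, export results directly into a simple database, linked by barcode to room, site, date, operator and count. Keep the score, library version and original name, with a synonym list so that renamed organisms don't look like newcomers. A locked spreadsheet with automatic import will do at low volume, but under GMP, a validated monitoring package with an audit trail is the better buy.

The bigger weakness is that a shared species name doesn't establish a link between rooms. Staphylococcus epidermidis and Micrococcus luteus arrive independently on many people. Use names to spot patterns, freeze isolates from critical areas and excursions, and buy genome sequencing when a link would change your response. Infrared typing is worth considering only if you investigate often.

Before switching, run about fifty representative isolates through both workflows, with acceptance criteria agreed with QA. I'd aim to report common organisms within a day of reading the plate, letting the difficult ones follow separately.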